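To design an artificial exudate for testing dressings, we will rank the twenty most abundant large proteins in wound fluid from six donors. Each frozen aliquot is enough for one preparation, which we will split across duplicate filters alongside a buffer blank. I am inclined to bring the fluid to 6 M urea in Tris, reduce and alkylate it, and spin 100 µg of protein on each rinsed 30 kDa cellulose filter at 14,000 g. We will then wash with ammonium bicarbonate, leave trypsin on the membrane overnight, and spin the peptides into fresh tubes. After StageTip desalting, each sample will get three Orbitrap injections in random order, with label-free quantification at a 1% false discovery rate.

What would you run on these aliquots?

With one preparation per aliquot, the first concern is whether the filter could lose something that belongs on the list. A 30 kDa membrane can pass small proteins, but the targets here are large, and unfolding in urea makes them bulkier still. Even the roughly 25 kDa antibody light chains released by reduction should mostly be retained. Tryptic peptides, typically 1 to 3 kDa, should pass through readily.

Material is unlikely to be tight either. Wound fluid usually carries tens of milligrams of protein per millilitre, so duplicate 100 µg loads need only around ten microlitres. Even at 50% recovery, each filter yields far more than the few micrograms needed for three injections, and a microgram or so adsorbed to surfaces would hardly shift the order.

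Albumin may make up half the protein, but the twentieth entry probably sits only two to three orders of magnitude below it, within an Orbitrap's reach. Depletion would distort the very composition being copied. Carbamylation should be minor with fresh urea at room temperature, particularly as it is washed out before the overnight digestion. Wound proteases may already have clipped some proteins, but that is part of the fluid's real character, and the urea should limit further damage.

The remaining uncertainty is that proteins give different signals per unit mass. Summing many peptides from a large protein averages out much of this, although neighbours within about twofold could swap places. Donors may well differ by as much, and a swap near the bottom of the list would barely alter a dressing test fluid.

I would run the aliquots exactly as proposed. The duplicate filters, blank and randomised injections already cover the likely technical faults, and nothing here justifies spending scarce fluid on an additional step.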